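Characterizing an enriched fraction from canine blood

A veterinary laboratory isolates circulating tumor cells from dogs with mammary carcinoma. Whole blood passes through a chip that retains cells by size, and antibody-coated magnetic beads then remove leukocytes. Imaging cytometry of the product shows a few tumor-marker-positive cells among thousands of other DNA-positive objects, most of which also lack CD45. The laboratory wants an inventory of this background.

The inventory must include bare nuclei, which can be its largest class. They are big enough to sort with nucleated cells but lack the surface antigens needed for depletion and staining. Antibodies alone may therefore leave about half the background unnamed.

Stain with fluorescent concanavalin A, which binds nuclear envelope glycans, alongside DRAQ5, tumor markers and canine-validated lineage reagents. Because the lectin also binds cell surfaces, first titrate it on intact cells and isolated nuclei. Exclude tumor-marker-positive events, then assign those positive for exactly one of four stains:

- Concanavalin A identifies bare nuclei.
- CD45/CD16, or a canine equivalent, identifies leukocytes.
- Glycophorin A, or an equivalent, identifies erythroblasts.
- Continuous membrane CD41 with matching morphology identifies megakaryocytes. Disregard dots, which are platelets.

Leave other patterns unclassified. Report each class per milliliter of blood and as a fraction of DNA-positive, tumor-marker-negative events. Coverage can exceed 90%, although that expectation rests on limited human evidence. Confirm in brightfield that scored nuclei lack cytoplasm, and process healthy dog blood identically.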